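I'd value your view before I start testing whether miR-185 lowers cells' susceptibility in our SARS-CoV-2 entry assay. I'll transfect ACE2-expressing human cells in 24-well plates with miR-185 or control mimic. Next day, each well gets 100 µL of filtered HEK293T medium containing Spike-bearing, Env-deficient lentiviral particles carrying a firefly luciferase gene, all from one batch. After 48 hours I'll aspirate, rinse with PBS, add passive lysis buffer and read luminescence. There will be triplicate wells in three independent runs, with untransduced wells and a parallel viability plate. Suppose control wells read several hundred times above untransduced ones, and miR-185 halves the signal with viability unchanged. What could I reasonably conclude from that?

The first thing I would weigh is whether the light really reflects Spike-dependent transduction. Crude producer medium can contain luciferase protein, and particles can be taken up without Spike, neither of which your untransduced wells would reveal. However, if aspiration and rinsing each leave roughly 10 to 25 µL out of 500, soluble enzyme falls by several hundredfold or more. Firefly luciferase also loses activity at 37°C with a half-life of roughly a few hours, so 48 hours allows perhaps ten half-lives, or another thousandfold loss. Meanwhile, transduced cells keep making fresh enzyme. Particles lacking a fusion protein rarely reach the cytoplasm, so I would expect them to read near background. If controls read 300 and such particles read even 5, a 50% reduction becomes about 51%, which changes nothing.

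The timing also looks workable. A mimic represses its targets within roughly a day and lasts several days, covering the period of entry. Long-lived proteins may not be fully depleted when you add the particles, but that would tend to understate the effect.

The mimic is still active during reverse transcription, integration and luciferase expression, however, and a twofold change across those steps would look the same as reduced entry. Unchanged viability makes loss of half the cells implausible, but it does not locate the affected step.

You could reasonably conclude that miR-185 roughly halves Spike-pseudotyped reporter transduction in these cells without evident toxicity, consistent with lower susceptibility. Carryover and Spike-independent uptake are very unlikely to explain it. To claim an effect specifically on Spike-mediated entry, run the same vector bearing VSV-G, diluted to give a similar signal. If that is spared, the effect lies in the Spike entry route, whereas an equal fall would point to a shared uptake step, a later lentiviral step or reporter expression.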